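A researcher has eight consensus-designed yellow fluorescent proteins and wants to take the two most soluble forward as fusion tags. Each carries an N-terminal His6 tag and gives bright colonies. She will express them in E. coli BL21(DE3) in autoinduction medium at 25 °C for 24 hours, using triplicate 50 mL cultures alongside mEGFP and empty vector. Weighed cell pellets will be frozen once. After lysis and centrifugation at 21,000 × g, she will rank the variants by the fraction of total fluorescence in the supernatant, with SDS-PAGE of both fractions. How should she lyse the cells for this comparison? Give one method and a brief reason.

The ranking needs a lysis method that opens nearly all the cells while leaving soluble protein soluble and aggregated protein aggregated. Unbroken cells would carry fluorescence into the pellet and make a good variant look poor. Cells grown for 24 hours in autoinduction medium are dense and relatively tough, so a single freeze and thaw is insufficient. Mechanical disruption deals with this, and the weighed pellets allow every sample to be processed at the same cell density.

But breakage is only half the requirement, so what would that force do to an aggregate? Bright colonies show that a protein folds, and folded protein can still clump. If sonication broke those clumps into particles too small to pellet, a poor variant would score well. The gels would agree with the false score, since they use the same fractions, and soluble mEGFP would give no warning.

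Reasoning shows that this is possible, but cannot say whether sonication or detergent disturbs aggregates more. That part comes from a small number of experiments on these proteins. They find that sonication can make an aggregating variant look soluble, and that mild detergent extraction is a better guide. Other labs' results are mixed, and the size of the bias is unknown.

She should lyse with B-PER at 4 mL per gram of cells, rocking gently for 15 minutes at room temperature with no sonication, because this is less likely to hide aggregation. Poor extraction of mEGFP would call for an extra freeze and thaw for every sample. To check the bias in her own hands, she should sonicate a portion of a few cultures for comparison. Where mEGFP is fully released both ways, a candidate released only by sonication should be suspected of aggregating.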